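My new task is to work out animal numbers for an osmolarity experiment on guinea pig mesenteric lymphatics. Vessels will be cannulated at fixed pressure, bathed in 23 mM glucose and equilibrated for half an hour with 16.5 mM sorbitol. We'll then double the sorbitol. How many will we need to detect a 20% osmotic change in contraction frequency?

Variable filling would ordinarily worry me, but pressure is controlled. I'm less comfortable with plentiful background solutes taken on trust, since sheer amount magnifies minor actions. Ordinary buffer salt can inexplicably prevent some engineered light-harvesting proteins from assembling without calcium, making a helper seem indispensable. Our sorbitol could similarly make osmolarity seem more powerful, and extra animals would only sharpen the wrong estimate.

Sorbitol slows rat diaphragm lymphatics independently of osmolarity, and 23 mM glucose suppresses mouse popliteal ones. For guinea pigs these are suspicions, so I need a pilot. I'll compare 23 with 5 mM glucose, equilibrate at a non-suppressive level, and then test mannitol substitution at constant osmolarity against glucose-only vessels. Their period of agreement, only about twenty minutes in rat diaphragm, will cap total mannitol exposure. I'll calculate numbers from the variation within that window.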